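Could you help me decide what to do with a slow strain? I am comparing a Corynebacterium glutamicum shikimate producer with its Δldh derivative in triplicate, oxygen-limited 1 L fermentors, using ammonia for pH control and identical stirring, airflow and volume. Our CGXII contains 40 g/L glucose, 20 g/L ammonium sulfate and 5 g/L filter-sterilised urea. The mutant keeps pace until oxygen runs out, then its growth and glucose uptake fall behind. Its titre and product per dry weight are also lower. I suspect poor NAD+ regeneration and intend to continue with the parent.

Your reading is reasonable, and I would continue with the parent. The medium becomes a prime suspect when Δldh grows poorly in urea-free CGXII under ammonia control. There, making less acid brings in less nitrogen, and no urea is present to supply nitrogen or CO2. Your vessels already contain the standard 5 g/L, so that omission cannot explain your result, and you have no need for a urea rescue experiment.

I would finish the comparison in the ordinary way.

1. Confirm the deletion by PCR and check that the production genes are intact, so that you know you tested the intended strain.
2. Calculate growth rate and specific glucose uptake separately before and after oxygen becomes limiting. A defect that appears only afterwards fits the loss of lactate formation as an outlet for NADH.
3. Measure lactate, succinate, acetate, pyruvate and amino acids in your saved supernatants. This will show where the carbon went and whether other reduced products took over any of lactate's role.
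4. Tabulate titre, yield on glucose and volumetric productivity at a common time, showing the spread between vessels. Include product per dry biomass. Your mutant trails on that ratio as well as on titre, so there is no sign that low cell density is concealing a better producer.
5. If you want to publish the explanation, complement ldh and measure the NADH/NAD+ ratio in rapidly quenched samples. Restored growth would tie the defect to the deletion, and a raised ratio that falls on complementation would support your redox account. Until then, describe it as the likely cause.
6. Take the parent into fed-batch in your present medium. Try several oxygen supplies, each defined by agitation, aeration and volume, because the best level depends on the product.

Keep a frozen stock of the mutant, but do not delay the parent's development for it.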